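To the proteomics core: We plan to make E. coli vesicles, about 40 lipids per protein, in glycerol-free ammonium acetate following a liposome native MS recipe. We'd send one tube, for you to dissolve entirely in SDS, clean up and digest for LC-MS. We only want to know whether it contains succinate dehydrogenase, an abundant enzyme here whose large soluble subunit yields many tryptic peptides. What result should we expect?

Membrane proteins often give too few peptides, but that large soluble subunit removes the worry.

You are applying a recipe for lipid-rich material to a protein-dense one, which matters when the measurement relies on particles staying dispersed and releasing their contents intact. For direct native spraying, these vesicles would call for 5% glycerol, which stabilizes them and supercharges mildly. Mild is probably enough because they carry so little lipid.

Your vesicles may indeed clump without it. However, we will dissolve everything in the tube, so clumped and dispersed protein will enter the same digest. No vesicle reaches the emitter, and nothing has to be ejected from a membrane. Expect a clear identification from multiple peptides if the enzyme is there. Prepare the sample as planned, without glycerol or any other supercharger, and we'll run our standard digest.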